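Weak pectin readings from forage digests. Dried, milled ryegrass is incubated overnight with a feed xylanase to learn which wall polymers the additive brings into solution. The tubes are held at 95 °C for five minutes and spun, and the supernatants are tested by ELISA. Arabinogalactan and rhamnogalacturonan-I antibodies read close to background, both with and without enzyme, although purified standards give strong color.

Suspect the heat stop. Raw grass sheds these glycans into buffer, and brief heating can remove much of their signal, probably because attached proteins precipitate. Controls heated the same way conceal the loss.

Repeat the digests, ending with five minutes on ice. Spin at 4,000 × g for 15 minutes at 4 °C, pass through low-binding 0.2 µm filters, and snap-freeze aliquots for storage at −80 °C. The loss in your forage is uncertain, so heat extra no-enzyme controls. Allow heating only for antibodies whose heated and unheated readings agree within replicate variation.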